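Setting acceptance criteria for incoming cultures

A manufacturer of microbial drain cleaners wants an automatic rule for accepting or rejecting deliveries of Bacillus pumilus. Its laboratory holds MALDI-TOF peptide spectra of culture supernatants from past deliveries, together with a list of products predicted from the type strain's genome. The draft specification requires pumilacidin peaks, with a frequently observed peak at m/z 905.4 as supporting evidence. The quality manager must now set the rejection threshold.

No threshold is defensible until the supplied strain has been shown to make pumilacidin. Authentic strains, including the type strain, can possess the cluster without detectable product, so this rule could reject good deliveries. Profile the supplied strain beside a proven producer across several media and ages, using cell-surface extracts, where pumilacidins mainly reside. Require the peaks only if that strain gives them reproducibly under the specified conditions, and establish species by protein fingerprinting. Drop 905.4 from the rule, because it fits sodiated bacillibactin, a supernatant product common to many species.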